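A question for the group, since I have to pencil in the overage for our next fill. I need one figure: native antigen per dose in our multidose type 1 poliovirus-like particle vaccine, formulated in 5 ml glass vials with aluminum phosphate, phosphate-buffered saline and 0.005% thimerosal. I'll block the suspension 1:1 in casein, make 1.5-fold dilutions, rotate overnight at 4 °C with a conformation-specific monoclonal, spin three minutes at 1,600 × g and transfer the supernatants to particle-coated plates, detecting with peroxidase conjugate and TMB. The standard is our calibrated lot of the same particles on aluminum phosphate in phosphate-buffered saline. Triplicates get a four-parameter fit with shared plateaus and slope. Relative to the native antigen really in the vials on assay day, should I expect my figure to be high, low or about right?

Thimerosal is known to destroy native poliovirus antigen, with type 1 particularly vulnerable. Whatever it has destroyed in the vial, however, is a real loss that the monoclonal should report correctly. Further damage overnight would pull the figure down, but probably little, since the particles are cold and the preservative is more dilute than in storage.

Aluminum phosphate could hide epitopes or trap antibody, but the standard carries the same adjuvant and buffer, and casein limits nonspecific binding in both. Incomplete pelleting should likewise affect both similarly. Mercury could inhibit peroxidase, but normal washing removes it before the conjugate arrives.

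The spin, though, leaves soluble thimerosal in the supernatant, which then sits on a plate coated with the very particles it damages. The top wells could receive up to 0.0025%, less after antibody addition, acting on a tiny amount of coating, presumably at room temperature or warmer. Casein has few free thiols and cannot be relied on to scavenge it. If the coating loses native epitopes, it captures less antibody and gives less color. In this competitive format, less color reads as more antigen, and the standard has no thimerosal to cancel the effect. Because preservative and antigen are diluted together, the error could resemble a simple potency shift, while shared plateaus and slope could conceal any distortion.

Expect the figure to read high, with a risk of setting the overage too low. Confidence in that direction is moderate, and the size is unknown because it depends on how quickly the coating is damaged during the plate incubation. Before fixing the overage, run antigen-free placebo with and without thimerosal through the same dilutions and antibody steps. If thimerosal alone lowers the signal, pellet both vaccine and standard and resuspend them in preservative-free buffer before assaying.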